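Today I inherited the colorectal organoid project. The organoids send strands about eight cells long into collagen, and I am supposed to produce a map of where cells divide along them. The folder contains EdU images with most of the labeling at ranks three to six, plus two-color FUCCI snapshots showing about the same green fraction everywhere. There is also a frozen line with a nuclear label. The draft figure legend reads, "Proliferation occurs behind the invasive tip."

That legend assumes cells divide where they replicate. If they move forward during G2, the tip could have the lowest EdU labeling and still the highest division rate. The flat FUCCI profile doesn't reassure me, since green pools S with G2, and opposing gradients could cancel. Red likewise pools G0 with G1. Other labs' evidence for drift is mixed, so I need to check our organoids directly.

First, I'll score each rank using EdU for S, phospho-histone H3 for M, cytoplasmic cyclin B1 without phospho-histone H3 for G2, and Ki-67 for cycling cells.

Second, I'll calculate G2/S and M/Ki-67. This is my key comparison, because both should be flat if cells stay put and phase durations are uniform. A tipward climb would suggest drift even if quiescent leaders flatten the raw profiles. I'll keep raw mitotic fractions for predicting divisions per cell.

Third, I'll sort G2 by age, using EdU pulses of 15 to 120 minutes followed by immediate fixation. Labeled G2 cells left S during the pulse, and unlabeled ones left earlier. Drift should leave the youngest near the S cells and put older ones ahead. I must remember that late S cells can contaminate the youngest group.

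Fourth, I'll thaw the labeled line and count divisions per cell-hour by position, since lingering mitoses would inflate fixed counts. I'll align around a hundred tracks backward from division and average signed velocity relative to the moving tip. Single tracks are too noisy, and unsigned speed hides direction. I'm looking for forward motion in G2 and roughly none before.

Fifth, I'll test whether that motion suffices, modeling each phase fraction as ∂ρ/∂t = D∂²ρ/∂x² − ∂(Vρ)/∂x + entry − exit, with x measured from the tip. Tracks supply D and V, G2 gets an added negative velocity, phase durations set transition rates, and each mitosis yields two cells. I'll fit position-dependent cycle entry to the S profile and compare predicted with observed mitoses.

Then I'll rewrite the legend.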